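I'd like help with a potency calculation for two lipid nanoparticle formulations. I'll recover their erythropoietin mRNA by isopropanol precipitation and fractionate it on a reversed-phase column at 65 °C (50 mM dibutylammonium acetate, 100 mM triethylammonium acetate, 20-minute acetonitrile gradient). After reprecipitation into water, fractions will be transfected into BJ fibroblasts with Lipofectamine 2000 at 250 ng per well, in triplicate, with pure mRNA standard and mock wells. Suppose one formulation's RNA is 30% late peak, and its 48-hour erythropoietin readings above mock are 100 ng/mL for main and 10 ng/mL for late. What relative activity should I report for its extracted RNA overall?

The straightforward calculation weights each fraction by its share of the RNA. At equal doses, the late fraction has 10% of the main fraction's activity, so the mixture has (0.70 × 1.00) + (0.30 × 0.10) = 0.73 of the activity of main-peak RNA. This treats the contributions as additive, with expression roughly proportional to active dose.

That reading would be undone if purification itself had inactivated the late fraction, through heat, acetonitrile or residual ion-pairing reagent. To produce a tenfold gap, though, the damage would have to fall very selectively on that fraction. Both pass through the same column and buffers at 65 °C, and the late peak sees only a few more minutes and somewhat more acetonitrile. Such brief exposure near neutral pH causes little RNA cleavage, and acetonitrile does not covalently modify it. Reprecipitation then removes most of the solvent and amine salts from both. Any shared loss of activity cancels in the ratio, and your pure mRNA wells will show whether that shared loss is appreciable. The main fraction's clear expression also shows that RNA survives the procedure in translatable form.

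The weighted calculation holds. Report the extracted RNA as having about 73% relative activity, normalised to its main-peak fraction, which is a 27% loss and corresponds to a predicted 73 ng/mL at 250 ng per well.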